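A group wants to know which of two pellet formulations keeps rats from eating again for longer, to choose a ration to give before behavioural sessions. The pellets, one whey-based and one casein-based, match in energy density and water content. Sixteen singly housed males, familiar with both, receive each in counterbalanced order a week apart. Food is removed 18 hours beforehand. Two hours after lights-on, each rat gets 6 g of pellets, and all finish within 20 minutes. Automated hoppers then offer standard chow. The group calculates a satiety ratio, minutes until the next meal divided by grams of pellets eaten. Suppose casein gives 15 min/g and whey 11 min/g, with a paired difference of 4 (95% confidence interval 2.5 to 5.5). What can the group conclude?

Begin by turning the ratio back into time. Every rat ate 6 g, so 15 min/g means 90 minutes after casein, and 11 min/g means 66 minutes after whey. The paired difference is 24 minutes, with a confidence interval of 15 to 33.

Ratios like this can mislead when animals choose their own meal size, because a smaller meal can raise the score without lengthening the wait. Here the denominator is identical for every observation, so dividing merely changes the units. Matching energy density and water content also means that neither ration supplied more calories or fluid.

Could something else have favoured casein? Each rat serves as its own control, and counterbalancing spreads order effects across both pellets. A week should remove any carryover from one small meal. Both foods are familiar, which makes novelty unlikely, and single housing removes competition at the hopper. The subsequent food is always the same chow.

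The long fast and daytime testing will influence how soon rats eat, but they apply equally to both formulations. They define the circumstances in which the result holds. Eating speed might differ somewhat, yet all rats finished within 20 minutes, so it is an implausible explanation for a 24-minute average gap.

A delay in eating could also reflect discomfort rather than fullness. Nothing described suggests that, and rats readily finishing a familiar food gives little reason to suspect an aversion. The pellets might differ in texture or digestion as well as protein source, but those properties belong to the formulations being chosen. They would matter more if the group wanted to claim a mechanism.

The group can conclude that the casein pellets delay the next meal by about 24 minutes relative to the whey pellets in these fasted male rats, and should choose casein for the ration. The one precaution is to keep the portion, fasting period and time of day similar in the behavioural sessions. I am confident about the direction of the effect, and reasonably confident about its size under those conditions.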